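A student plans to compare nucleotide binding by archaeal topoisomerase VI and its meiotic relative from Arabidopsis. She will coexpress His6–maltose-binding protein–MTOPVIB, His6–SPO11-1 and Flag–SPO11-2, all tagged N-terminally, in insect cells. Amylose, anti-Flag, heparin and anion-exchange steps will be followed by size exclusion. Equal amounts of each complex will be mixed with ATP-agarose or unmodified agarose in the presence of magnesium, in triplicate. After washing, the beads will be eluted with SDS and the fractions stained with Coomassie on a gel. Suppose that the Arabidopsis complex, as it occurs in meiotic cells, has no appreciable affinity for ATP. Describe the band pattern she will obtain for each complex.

Let's follow the Arabidopsis proteins from the insect cells to the gel. Amylose selects MTOPVIB, anti-Flag selects assemblies that also contain SPO11-2, and the remaining columns remove most free subunits, nucleic acid and aggregates. Could an ATP-binding chaperone such as Hsp70 travel with them and tether them to the beads? It would have to survive five steps in substantial amounts, and would then show as an extra band near 70 kDa. A trace would not retain much complex.

Next we consider the tags. Maltose-binding protein sits near the region corresponding to the archaeal ATP-binding domain, so it could conceivably obstruct a site. But we are assuming that the native complex has no appreciable affinity, leaving nothing to hide. The tag would have to create binding to change our prediction, which is implausible.

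At the beads, a complex that binds heparin might also stick to ATP's phosphates, and plain agarose would not control for that charge. However, separate nucleotides with magnesium bound are a much poorer polyanion than heparin, so at moderate salt we expect only background. Competition with free ATP would check any unexpected retention. Unbound protein then leaves in the supernatant, the portion trapped in the bead liquid leaves in the washes, and SDS releases whatever remains.

We therefore expect the Arabidopsis bands in the supernatant, fading through the washes, with little or nothing in the eluate from either resin. The MTOPVIB fusion will run at roughly 100 kDa, and the two SPO11 proteins at roughly 42–46 kDa, possibly unresolved. Archaeal topoisomerase VI should be partly depleted from the ATP-agarose supernatant and give both subunits in the eluate, B at roughly 60 kDa and A at roughly 45 kDa, because B binds ATP and carries A with it. With unmodified agarose, both will remain in the supernatant and early washes.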